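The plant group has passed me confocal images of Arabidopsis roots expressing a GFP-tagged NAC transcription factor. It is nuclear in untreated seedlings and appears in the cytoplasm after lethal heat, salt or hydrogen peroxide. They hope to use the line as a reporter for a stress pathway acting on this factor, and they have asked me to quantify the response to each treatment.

Dying root cells might release other nuclear proteins just as readily, and these images cannot tell me. I need a similarly sized nuclear relative, tagged identically and imaged in the same root zone at matching times before rupture. I will compare each protein's background-corrected cytoplasmic fraction with its untreated range under all three stresses, since selectivity in salt would say nothing about heat. Where our factor alone shifts, I can call it selective against that relative. Where both shift, I cannot present the signal as specific to our factor.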